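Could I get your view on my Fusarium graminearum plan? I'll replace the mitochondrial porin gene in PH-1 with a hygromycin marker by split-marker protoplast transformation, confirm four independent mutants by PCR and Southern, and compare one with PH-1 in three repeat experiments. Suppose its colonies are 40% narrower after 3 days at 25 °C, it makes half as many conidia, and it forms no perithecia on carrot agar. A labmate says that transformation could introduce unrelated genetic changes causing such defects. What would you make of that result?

I'll start by following the nucleus that ends up in the tested strain. It goes through protoplasting, DNA uptake, regeneration and selection. Along the way, marker fragments could integrate elsewhere, but a Southern probed for the marker should reveal that. A point mutation or distant rearrangement would pass unseen, and would then travel into all three repeats. Meanwhile, the three mutants that could expose it get left in the freezer.

So the labmate's mechanism is real, but how likely is it to explain this result? Fusarium transformants do occasionally pick up growth or fertility defects, and sexual development is particularly easy to disrupt. Still, a secondary change would have to produce these substantial defects while loss of porin did little. Porin is the main route for ATP, ADP and small metabolites across the outer mitochondrial membrane, so slower growth and poor sporulation are just what I'd expect from losing it.

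Next I follow the mycelium into the counts. Less growth leaves less fungus to make spores. If the colony is 60% as wide, it covers about 36% of the area, so half as many conidia per plate needn't mean fewer per unit of fungus. Lower biomass could similarly explain a twofold difference in liquid culture. On carrot agar, slow colonization could delay perithecia, although their continued absence from a mature culture would be hard to explain that way.

I would read the result as most likely a real consequence of deleting porin, with the developmental defects possibly following from poor energy metabolism. Before stating that as established, I'd test the other three mutants, since independent transformants are very unlikely to share an accidental defect, and ideally restore the gene in one. I'd also express conidia per dry weight, induce perithecia after full colonization and allow extra weeks. I expect the four mutants to agree and complementation to rescue them.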